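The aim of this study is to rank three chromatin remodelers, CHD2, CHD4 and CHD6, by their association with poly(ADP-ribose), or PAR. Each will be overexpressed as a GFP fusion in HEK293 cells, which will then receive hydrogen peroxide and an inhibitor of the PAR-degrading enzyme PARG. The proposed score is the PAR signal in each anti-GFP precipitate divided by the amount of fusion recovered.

That score could put CHD6 last for lack of polymer, because its overexpression strongly reduces PAR in these cells despite PARG inhibition. Dividing by recovered protein does not correct this. We will blot total PAR for each fusion against GFP-only cells, and will not count an empty precipitate as negative without clear induction in its input. To give every remodeler the same supply, we will incubate equal amounts of extract with streptavidin beads carrying biotin-PAR, wash and blot for GFP, with biotin-only beads and GFP alone as controls. We will rank association with supplied PAR by the background-corrected fraction of each fusion captured.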